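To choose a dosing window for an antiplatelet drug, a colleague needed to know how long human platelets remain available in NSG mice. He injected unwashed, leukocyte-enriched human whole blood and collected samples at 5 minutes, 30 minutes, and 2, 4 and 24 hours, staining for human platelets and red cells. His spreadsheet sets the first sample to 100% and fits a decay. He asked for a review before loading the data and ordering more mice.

The main weakness is the reference sample. Human cells are already partly sequestered at 5 minutes, and with this product they apparently return later. He should expect normalized platelets, like red cells, to rise above 100% during the first hours. The dip will be invisible because it preceded his first bleed. A decay fitted to these points would mix return with removal and give a misleading dosing window.

The next run should go as follows.

1. Keep the preparation consistent, since washing weakens the rebound. If he also wants to compare red cell quality, use leukoreduced red cells in separate mice.
2. Match body weights and doses, at around one billion total cells in 200 µl. Red cell clearance appears saturable, so smaller doses disappear disproportionately quickly.
3. Add about 20 µl of washed fluorescent mouse red cells. Verify their signal, because some GFP strains label only nucleated cells. Measure the ratio of each human cell type to this tracer before injection.
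4. Sample a pilot densely from 1 minute to find the trough. Then fix the baseline time, ideally at 2–3 minutes, without assuming it represents the whole dose.
5. At every bleed, divide the human-platelet-to-tracer ratio by the injected ratio, and do likewise for red cells. This gives recovery without a blood volume estimate. Report raw and normalized frequencies beside it.
6. Check that the tracer holds steady. If so, a rise points to returning cells rather than sampling error. Diamide-damaged red cells can serve as a positive control for red cell clearance, disappearing faster from about 4 hours.
7. Compare any fitted half-life with the observed 50% crossing. Linear fits tend to run longer than logarithmic ones.

The evidence is thin and the mechanism inferred, so he should choose the window from his own recovery curve without assuming a particular rebound height.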